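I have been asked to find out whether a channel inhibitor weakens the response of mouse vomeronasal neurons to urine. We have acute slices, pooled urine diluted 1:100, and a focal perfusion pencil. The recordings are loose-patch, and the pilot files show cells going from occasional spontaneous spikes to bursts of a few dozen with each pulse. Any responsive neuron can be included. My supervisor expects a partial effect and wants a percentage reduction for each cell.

At −70 mV, 1:100 urine drives only a few picoamperes in these neurons, so a 20% block amounts to less than a picoampere and is comparable to the noise. If I had to measure that current under voltage clamp, I would screen apical cells with 10 nM 17β-estradiol 3,17-disulfate (E1050), whose rarer responders can give around 500 pA.

But my recordings are loose-patch, and I am counting spikes. These neurons have such high input resistance that a few picoamperes can make them fire, and the pilot bursts are easy to count. Urine also activates roughly four cells in ten, and it is the stimulus I was asked about. I will keep it and proceed as usual.

1. I will use aliquots from one urine pool and match the vehicle in every solution.
2. I will record spontaneous firing and apply a pulse without urine, to exclude responses to flow.
3. I will repeat urine pulses in vehicle, lengthening the interval until successive bursts are similar. This also shows me the variability and any rundown.
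4. For each pulse, I will count spikes in a fixed window and subtract the count from an equally long window just before it.
5. I will collect equal numbers of pulses in vehicle, inhibitor and washout, and run some cells in vehicle throughout as time controls.
6. I will calculate each cell's percentage reduction as 100 × (1 − mean evoked count in drug/mean evoked count in control), and check that the response recovers.
7. I will summarize the reductions with a confidence interval, accounting for cells that came from the same mouse.

Firing need not scale linearly with current, and the inhibitor could affect spike generation itself. I will therefore report the result as a reduction in urine-evoked firing, which answers the question I was given.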